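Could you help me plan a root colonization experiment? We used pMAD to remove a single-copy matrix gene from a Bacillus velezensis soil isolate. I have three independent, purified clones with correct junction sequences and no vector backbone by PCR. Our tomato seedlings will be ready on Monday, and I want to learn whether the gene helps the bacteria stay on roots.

Before inoculating, establish that the gene is gone everywhere. In Bacillus subtilis, pMAD deletion sometimes leaves a new copy at another locus despite a correct junction and vector loss. This rests on a brief observation, so your species may differ, but an expressed copy could mask poor colonization.

Run PCR with two gene-specific primers wholly within the removed sequence. Include parental DNA, a no-template reaction and an unrelated locus from each clone. Use only clones lacking the internal band when all controls behave. Restreak any positives, test fresh DNA and drop those still positive.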